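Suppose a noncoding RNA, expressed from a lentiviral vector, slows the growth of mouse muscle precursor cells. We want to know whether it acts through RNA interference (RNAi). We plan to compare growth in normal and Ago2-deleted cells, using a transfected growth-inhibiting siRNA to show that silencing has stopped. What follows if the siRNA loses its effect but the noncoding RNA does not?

Growth inhibition after Ago2 deletion combines non-RNAi effects with any remaining RNAi. The siRNA reports that remainder only for itself: in human colon cancer cells, Ago2 loss blocks transfected siRNA toxicity while expressed shRNAs stay toxic. Results differ between labs, and in mouse muscle this is only a possibility. So check by expressing a seed-acting shRNA from your vector, against a scrambled one, in both genotypes. Count the noncoding RNA's persistent effect against RNAi only if deletion restores growth in that shRNA's wells.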